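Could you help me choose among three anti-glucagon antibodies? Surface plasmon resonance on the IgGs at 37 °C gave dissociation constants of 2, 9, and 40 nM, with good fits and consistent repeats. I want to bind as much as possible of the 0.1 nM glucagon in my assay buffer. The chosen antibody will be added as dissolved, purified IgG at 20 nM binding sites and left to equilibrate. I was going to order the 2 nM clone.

Rejecting your ranking until it had been tested on B cells would be a hasty mistake and would waste weeks. Soluble affinities can misrank antibodies that will serve as membrane receptors, and those need titration and dissociation measurements on cells. Yours will work as dissolved IgG, the form you already measured.

Go ahead with the 2 nM clone. With antibody in large excess, the fraction of glucagon bound is approximately sites/(sites + KD). That gives 20/22, or about 91%, compared with about 69% and 33% for the alternatives.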